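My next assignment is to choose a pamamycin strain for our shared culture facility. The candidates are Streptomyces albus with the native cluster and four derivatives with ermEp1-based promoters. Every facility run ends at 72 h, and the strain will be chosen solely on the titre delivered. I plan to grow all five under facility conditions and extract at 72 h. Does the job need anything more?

I would worry about timing if I were after each strain's maximum, because these promoter swaps can postpone and lengthen production, leaving a good clone behind at the parent's peak. Here, though, the run always ends at 72 h. Anything a strain might make afterward is product we would never collect, so a slow starter's low reading is a fair measure of its use to us. I'll grow triplicates from equivalent inocula, extract once at 72 h, and choose the strain with the highest titre.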